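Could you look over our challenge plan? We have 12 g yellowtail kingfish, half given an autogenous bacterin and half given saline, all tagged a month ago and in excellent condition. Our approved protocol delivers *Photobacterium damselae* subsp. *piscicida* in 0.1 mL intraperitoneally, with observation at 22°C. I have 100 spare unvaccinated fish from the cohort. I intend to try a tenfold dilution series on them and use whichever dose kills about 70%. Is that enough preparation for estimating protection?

Your inoculum goes straight into the body cavity, so an ordinary titration is the right preparation. Adjusting the dose tends to fail when undamaged kingfish are briefly bathed in this bacterium, which appears to cross skin and mucus poorly. Those fish need a small, standardized cut first. Your needle already crosses that barrier, and injection gives dose-dependent mortality.

Divide the spare fish among four tenfold doses and a sterile diluent control, with 20 per treatment across two tanks. Start low, because roughly ten injected cells can kill, and confirm each dose by plate count. Check that mortality rises with dose in both sets of tanks, then select the dose giving 60–80%.

For the main challenge, have a blinded operator anesthetize and inject the fish, and stock equal numbers of both groups in each tank. Euthanize moribund fish and confirm infection by kidney culture and PCR. Relative percent survival is 100 × (1 − vaccinated mortality/control mortality). Report it as protection against injected bacteria, since this route does not test defenses in the skin.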